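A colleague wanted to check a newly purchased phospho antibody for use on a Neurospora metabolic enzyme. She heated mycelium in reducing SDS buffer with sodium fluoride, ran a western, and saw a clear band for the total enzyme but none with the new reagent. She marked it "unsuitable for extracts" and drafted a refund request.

That verdict is premature. Extraction in hot SDS can wipe out a phospho signal even when fluoride is present and the protein itself blots well. She should split one batch of mycelium, repeat her preparation on half, and break the rest with glass beads in cold Triton buffer with inhibitors, adding loading buffer without heating. Both belong on one gel, probed for phosphorylated and total enzyme. A phosphatase-sensitive band found only after bead lysis would implicate her preparation. Evidence for such losses is slim, but this checks her own site directly.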